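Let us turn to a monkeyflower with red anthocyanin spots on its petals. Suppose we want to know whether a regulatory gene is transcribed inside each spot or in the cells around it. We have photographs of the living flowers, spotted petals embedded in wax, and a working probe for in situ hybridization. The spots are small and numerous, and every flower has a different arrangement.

Which spot did your knife pass through? From a surface photograph you can hardly tell, especially once the tissue has shrunk. You would much rather see the spot in the section.

You might expect the alcohol series to have extracted a soluble pigment. Yet in snapdragon, colour can still be present in wax sections, and it disappears with dewaxing and the treatments that follow. That is a qualitative finding in another species, so we must test our monkeyflower. Mount an unstained section, leave the wax alone, and look in brightfield for crisp epidermal spots like those in fresh tissue.

If they are there, photograph every section now, at fixed settings, and check the images. This is the step you can never go back to. Next, hybridize with a sense control alongside, photograph the same places, and match the pairs by their anatomy. Outline spots and signal separately, remembering that pigment may linger after transcription stops.

If the spots have faded or bled, we return to the living-flower photographs and navigate by veins.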